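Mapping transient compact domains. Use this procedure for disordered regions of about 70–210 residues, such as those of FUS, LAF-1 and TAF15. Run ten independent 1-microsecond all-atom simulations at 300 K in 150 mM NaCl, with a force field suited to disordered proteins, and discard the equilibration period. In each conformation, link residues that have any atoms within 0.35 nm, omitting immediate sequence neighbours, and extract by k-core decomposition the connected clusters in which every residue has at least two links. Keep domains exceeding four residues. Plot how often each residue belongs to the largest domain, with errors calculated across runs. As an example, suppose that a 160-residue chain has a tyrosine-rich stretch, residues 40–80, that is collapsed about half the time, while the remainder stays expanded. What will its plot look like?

The main thing to check is whether local contacts could saturate the network and make expanded chain look compact. With hydrogens included, a 0.35 nm cutoff might link roughly half of the residue pairs two positions apart. However, those links alone form open paths, which the decomposition peels away from their ends. Survival requires closed loops, and hence contacts spanning three or more positions. Turns supply some, but extended segments frequently break the connections between them. I would expect incidental domains of roughly 5–20 residues, against about 40 for your collapsed stretch. They would have to reach that size routinely to obscure it.

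Those incidental domains still matter because only the largest domain scores. When residues 40–80 are collapsed, they should nearly always win. In the other half of the frames, a smaller cluster wins by default. A 15-residue winner placed anywhere along 160 residues adds roughly 0.5 × 15/160, or 0.05, per residue, about a tenth of the signal.

Collapse could also be slow relative to the runs. Local contacts turn over in picoseconds to nanoseconds, whereas a sticky 40-residue segment might open and close over roughly 100 nanoseconds to a microsecond. Ten microseconds would then provide ten to several dozen independent samples, giving a standard error of roughly 0.07–0.16. That blurs the peak's height but should not hide it, provided the runs begin from varied conformations.

Your plot should therefore show a broad hump or plateau over residues 40–80, at around 0.5, with shoulders where neighbouring residues join the cluster. Tyrosines will probably sit somewhat above nearby glycines and serines. The rest of the chain should form a low, uneven baseline of roughly 0.05–0.1 or less, with the largest error bars over the hump.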